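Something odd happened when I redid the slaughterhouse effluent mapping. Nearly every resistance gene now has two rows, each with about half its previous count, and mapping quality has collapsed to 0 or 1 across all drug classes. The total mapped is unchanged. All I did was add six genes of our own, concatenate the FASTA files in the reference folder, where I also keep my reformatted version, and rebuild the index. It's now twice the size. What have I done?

You've almost certainly included the database twice. The concatenation picked up both the original and your reformatted copy, so each read now matches two identical sequences. The aligner splits reads between them and gives a mapping quality of 0 or 1 because it can't choose. That also explains the doubled index and unchanged total.

To confirm, run seqkit rmdup -s on the combined FASTA, which should remove about half the records. The -s matters because it compares sequences, and your reformatted headers will differ.

Rebuild from just two explicitly named files: whichever database version your downstream scripts expect, and your six genes. Write the result to a separate folder with a new index prefix, so a later wildcard can't pick it up. Check that the record count is the old count plus six, and that none of your additions is already present under another name.

Then remap one sample. Counts and mapping qualities should return to their earlier values, except for close relatives of your six genes. If so, rerun the rest. Adding the paired rows together is fine for a quick look, but don't keep using these alignments, because any mapping quality filter will discard most of the reads.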